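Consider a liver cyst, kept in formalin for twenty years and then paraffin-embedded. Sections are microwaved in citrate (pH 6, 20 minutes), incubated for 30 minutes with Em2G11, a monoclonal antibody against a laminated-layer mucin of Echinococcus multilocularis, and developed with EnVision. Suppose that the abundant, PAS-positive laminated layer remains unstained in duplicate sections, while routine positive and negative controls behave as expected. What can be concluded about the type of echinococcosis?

An abundant, PAS-positive laminated layer identifies the lesion as echinococcal and shows that the structure carrying the antibody's target is present in the section. Em2G11 normally stains this layer strongly in E. multilocularis and leaves that of E. granulosus unstained, so the question is whether a true positive could have been lost.

The main concern is twenty years in formalin, which routinely fixed controls do not reproduce. Prolonged fixation can abolish staining of protein epitopes by modifying and cross-linking amino acid side chains. Em2G11, however, recognises a carbohydrate epitope on a heavily glycosylated mucin, and such sugars offer formaldehyde few sites for stable reaction. The antigen is also densely repeated throughout a tough, acellular layer that persists even in dead lesions. Cross-linking of nearby protein might reduce access, but sectioning exposes the layer and heating in citrate helps to reopen it. Old formalin can turn acidic, yet the strong PAS reaction argues against wholesale loss of carbohydrate, although it does not test the epitope itself. To leave abundant material blank under sensitive polymer detection, storage would have to eliminate nearly all accessible epitopes. Some weakening is plausible, but complete loss is unlikely.

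Sampling or a technical failure is a lesser concern. A small biopsy can miss the parasite, but here the laminated layer is plainly visible, and duplicate sections with working controls make a missed reagent improbable.

The result therefore argues strongly against alveolar echinococcosis and supports cystic echinococcosis, caused by E. granulosus sensu lato, despite the specimen's age. This is an identification by exclusion, so it gives no genotype, and the rare neotropical species would need consideration only with exposure in Central or South America. A thick laminated layer within a fibrous capsule, without infiltrating small vesicles, would complete the expected picture.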